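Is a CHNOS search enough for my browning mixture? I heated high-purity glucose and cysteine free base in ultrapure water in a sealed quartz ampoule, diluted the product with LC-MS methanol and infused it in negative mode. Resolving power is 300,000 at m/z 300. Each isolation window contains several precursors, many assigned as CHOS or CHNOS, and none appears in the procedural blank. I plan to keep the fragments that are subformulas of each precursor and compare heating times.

Set the element list from what went into the ampoule. Here that means C, H, N, O and S, so your search and subformula filter are appropriate.

That workflow causes trouble in material of unknown elemental makeup, such as soil or river extracts. At your resolving power, ions about 1 mDa apart can merge, and a phosphorus or halogen compound may sit beneath a convincing CHOS formula. One then has to search for losses containing the omitted elements before filtering. Glucose, cysteine free base and pure water supply no P, Cl or F, however, and your precursors are absent from the blank. Widening the search would only invite chance matches.

Go ahead and recalibrate on CO₂ and H₂O losses, assign the precursors, and keep the fragments that fit within the error of your standards. Compare precursors of similar abundance across heating times, because stronger signals tend to yield more detectable losses. Report formulas without claiming structures, since isomers remain possible and a fragment may fit several precursors in its window.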